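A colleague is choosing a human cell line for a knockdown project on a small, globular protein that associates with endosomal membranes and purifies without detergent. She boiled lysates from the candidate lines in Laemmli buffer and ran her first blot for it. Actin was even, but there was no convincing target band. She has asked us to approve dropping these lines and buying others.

Rejecting the lines now could discard cells that make the protein. Boiling can wipe out a membrane-associated protein's band, however soluble the protein seems, while leaving actin intact. How often this happens is unknown, so she should check before buying.

She should prepare cold lysates with protease inhibitors, add reducing buffer, and run matched portions on one gel after either 15 minutes at room temperature or 5 minutes at 95 °C. A knockout lysate, if available, will confirm the band's identity. She should then rank the lines using the treatment with the stronger specific signal.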